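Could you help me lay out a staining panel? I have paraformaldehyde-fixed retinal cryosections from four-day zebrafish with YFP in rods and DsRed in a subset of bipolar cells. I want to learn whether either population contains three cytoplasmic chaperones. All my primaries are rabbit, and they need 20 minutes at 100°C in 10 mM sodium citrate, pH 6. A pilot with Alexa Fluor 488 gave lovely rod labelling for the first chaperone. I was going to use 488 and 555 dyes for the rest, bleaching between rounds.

Move the chaperones to far-red, one per round. Although boiling in citrate can quench GFP, YFP and DsRed can survive both that and lithium borohydride. YFP appears with 488 dyes and DsRed with 555 dyes, so your pilot's rod labelling may be entirely reporter. Its appearance cannot settle this, since a cytosolic reporter fills a cell just as a chaperone would.

1. Photograph unstained sections before and after your exact retrieval and bleaching, at the exposure you intend for staining. Include a treated non-transgenic sibling to show autofluorescence. This matters because the evidence covers only a few larval lines, and other labs report mixed outcomes.
2. Unless a reporter falls to that background, leave its channel free of antibodies in every round and let it identify the cells. If you need 488 and 555 for targets, stain non-transgenic siblings.
3. Begin with the weakest chaperone, using a far-red secondary and DAPI. Use directly conjugated primaries afterwards, since another anti-rabbit secondary would bind antibody left from earlier rounds.
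4. Between rounds, apply 1–2 mg/ml lithium borohydride for 30 minutes under white light, then image for carryover. Test every dye separately. Expect CoraLite dyes to bleach, while Alexa Fluor 488 and 647 may merely dim. Alexa Fluor 555, if you use it on siblings, needs citrate at 60°C for 20–30 minutes.
5. Save stubborn labels for the end. That includes anti-GFP, should you later want to recover a quenched GFP reporter in another line. Register all the images by their DAPI signal.
6. Carry a no-primary section from the double reporter line through the whole procedure, since a wild-type control cannot reveal surviving reporter.

With validated antibodies, call a chaperone present in rods or bipolar cells only when it shows in a separate channel or in non-transgenic tissue, and is lost without the primary.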